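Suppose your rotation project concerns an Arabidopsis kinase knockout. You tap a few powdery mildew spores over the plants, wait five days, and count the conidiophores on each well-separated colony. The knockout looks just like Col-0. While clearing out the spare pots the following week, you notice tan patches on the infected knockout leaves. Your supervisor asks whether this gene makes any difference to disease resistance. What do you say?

You say that you cannot tell yet. This fungus feeds on living tissue, and you counted while the tissue was still alive. Using so few spores can also postpone lesions by days.

So change the dose, the day and the denominator. Inoculate both genotypes together at about 100 conidia per square millimetre. On day seven, or about three days after lesions start, stain leaves from at least ten plants of each with trypan blue. The colonies will have merged, so count mature conidiophores in five random fields per leaf and divide by the total area examined. Dead and empty fields stay in. Each plant is one replicate, and you repeat the whole inoculation.

Keep a set at one conidium per square millimetre too, because that tests early growth. If the knockout is normal there but sporulates poorly in the heavy, late test, suspect late-acting resistance. You have not shown that cell death causes it. Nor do you know how much the dose itself matters until you score several doses by area on both days.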